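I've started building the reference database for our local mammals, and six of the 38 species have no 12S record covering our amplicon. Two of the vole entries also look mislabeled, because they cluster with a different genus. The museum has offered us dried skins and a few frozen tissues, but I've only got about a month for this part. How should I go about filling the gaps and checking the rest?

Sequence the missing six and both voles yourself, using frozen tissue wherever possible. A month is enough if you request samples and order primers now.

- In week one, search GenBank for complete mitogenomes and older species names, which may close some gaps. Request two or three vouchered specimens per species, and confirm permission for destructive sampling.
- In week two, extract the frozen tissue and Sanger sequence both strands of a fragment spanning your amplicon and its primer sites. Add cytochrome b for the voles to confirm identity.
- Use skins only for what remains, choosing recent, untanned specimens. Extract a 2 mm toe pad clipping with overnight proteinase K digestion, away from fresh tissue and PCR products. Include blanks, target 100 to 150 bp, and confirm with two independent PCRs.
- While waiting, align all records and build a tree, checking vouchers for anything misplaced. Flag species with identical amplicons, which you'll have to report as groups.

Set the two vole records aside and BLAST them at full length. They may be mislabeled, but check synonyms first, since voles have moved between genera and short 12S fragments can cluster unreliably.

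Keep week four for repeats. For anything still missing, include a close relative and assign reads only to genus or family. Add human and domestic animals too, so contaminants are recognized.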